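An electrophysiologist would naturally assume that published ion permeabilities will do for calculating the voltages in a dye calibration. I've been reading why they may not. Overstate the sodium and chloride terms and the calculated range contracts, so the dye looks too sensitive and later responses too small, however smooth the curve.

Then I read about microbes incubated in isotope-labelled water. Their fitted isotope preferences should be constants, yet can drift with the strength of the label, probably because they soak up oxygen swapping between nitrite and water that the model misses. Both times, an untested premise ends up inside a reported number.

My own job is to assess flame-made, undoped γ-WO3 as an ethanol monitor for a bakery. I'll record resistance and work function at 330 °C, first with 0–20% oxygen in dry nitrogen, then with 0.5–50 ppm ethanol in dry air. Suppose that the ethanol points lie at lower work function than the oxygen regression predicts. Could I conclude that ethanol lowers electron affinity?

My premise is that oxygen changes only band bending. That corresponds to the borrowed permeabilities, and my reference slope to the dye's sensitivity. Any dipoles from oxygen would enter that slope much as missed exchange seems to enter the isotope constants.

With ln(R/R_air) = Δφ/(mkT), a reference m too small by 0.35 would manufacture an affinity drop of about 40 meV per decade of falling resistance. I could be crediting ethanol with my own error.

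So I couldn't conclude it yet. On this material the oxygen relation can be non-monotonic, possibly because oxygen adsorbs molecularly, and unlike the dye calibration, it may then offer no line to repair. I'll accept it only if R and φ both rise reversibly with oxygen and ln R is linear in φ. Otherwise I'll leave it unfitted and give affinity as a range over plausible slopes. The ethanol series, at constant oxygen, may still be log-linear, as acetone's can be. I'll fit it alone and judge transduction by its own m.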